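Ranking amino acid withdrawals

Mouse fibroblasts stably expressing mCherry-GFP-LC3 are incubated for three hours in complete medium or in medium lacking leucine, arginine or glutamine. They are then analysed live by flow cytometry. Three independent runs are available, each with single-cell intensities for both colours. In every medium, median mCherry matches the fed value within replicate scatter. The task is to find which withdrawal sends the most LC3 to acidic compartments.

A ratio misleads when lysosomes degrade enough mCherry that both colours fall together, cancelling real flux. Each channel must then be scored separately against identically treated cells expressing mCherry-GFP without LC3. Here, however, mCherry is unchanged in every medium, so it is a sound reference.

Calculate GFP/mCherry for each cell, which reduces expression noise, and divide each well's median by the fed median. The lowest value indicates the greatest delivery. Laboratories differ in how much mCherry loss they see, so inspect that channel again whenever the incubation or cell line changes.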